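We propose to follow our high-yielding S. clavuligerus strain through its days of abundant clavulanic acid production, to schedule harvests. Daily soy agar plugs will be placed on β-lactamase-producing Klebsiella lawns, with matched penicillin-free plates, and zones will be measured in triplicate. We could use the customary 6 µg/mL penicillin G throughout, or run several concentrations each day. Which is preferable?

Many reviewers would ask whether other antibiotics cause the zones, but the penicillin-free plates already address that. I paused instead over the single customary test strength, since a level chosen for vigorous responders can leave feeble ones indistinguishable from blanks.

For that to mislead, the activity of interest must be weak. It can happen when screening unfamiliar Streptomyces, where partly inhibited enzyme probably still copes with 6 µg/mL penicillin. Such screens need plates at 0, 6 and 60 µg/mL before any isolate is scored negative, however good the control looks.

This proposal, however, follows a strong producer while its clavulanic acid is abundant, which is exactly the job for which the low dose is adequate. A daily series would buy sensitivity that the harvest schedule does not need. I recommend the first option. Add 10 µL of 60 mg/mL penicillin G per 100 mL of agar and proceed as written.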